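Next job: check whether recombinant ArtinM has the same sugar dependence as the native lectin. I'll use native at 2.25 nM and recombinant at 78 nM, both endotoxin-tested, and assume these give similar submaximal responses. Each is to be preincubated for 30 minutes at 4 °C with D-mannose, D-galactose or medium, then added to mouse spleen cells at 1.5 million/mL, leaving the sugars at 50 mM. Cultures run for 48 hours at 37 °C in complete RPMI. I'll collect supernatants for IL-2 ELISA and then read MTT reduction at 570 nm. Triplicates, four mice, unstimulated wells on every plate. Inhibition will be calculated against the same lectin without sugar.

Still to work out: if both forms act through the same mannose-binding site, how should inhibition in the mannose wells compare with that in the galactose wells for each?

ArtinM binds mannose-containing glycans, and free mannose competes for that site whereas galactose does not appreciably. Monosaccharide binding is weak, roughly in the millimolar range, but 50 mM should compete substantially, and the sugar remains present throughout culture. The roughly 35-fold difference in lectin concentration matters little to this competition, because sugar is in enormous excess over both and the responses are matched and submaximal.

The comparison with sugar-free lectin does include an extra 50 mOsm or so, an increase of roughly a sixth. Galactose imposes the same load, so osmotic suppression should appear with both sugars and largely cancel between them.

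Metabolic effects need not cancel. Mannose is phosphorylated by hexokinase and, at high concentrations, can interfere with glycolysis in activated lymphocytes in a way that galactose does not. Some suppression is plausible, particularly of MTT reduction, which depends on metabolism and cell number. To mimic strong blockade, however, mannose would have to remove most IL-2 production, which begins early in activation, in medium still containing glucose. A partial contribution is more likely, and it would increase the expected difference. It can be measured by adding each sugar to cells stimulated submaximally with anti-CD3. Concanavalin A would be unsuitable because it also binds mannose.

If both forms use the same site, mannose should inhibit each markedly, while galactose should cause little or no inhibition. The percentages need not be identical, since the forms may differ in valency and dose-response slope. IL-2 should be the main readout, with unstimulated background subtracted and MTT as support. That pattern, with the anti-CD3 response largely spared, would support shared mannose dependence, though not identical fine glycan specificity.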